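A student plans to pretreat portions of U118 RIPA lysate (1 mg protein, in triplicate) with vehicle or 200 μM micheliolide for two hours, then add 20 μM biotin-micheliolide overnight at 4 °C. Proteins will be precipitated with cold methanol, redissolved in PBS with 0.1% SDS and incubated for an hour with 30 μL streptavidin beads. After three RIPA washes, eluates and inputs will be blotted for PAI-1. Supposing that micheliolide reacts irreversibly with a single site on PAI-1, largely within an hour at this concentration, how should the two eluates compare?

The comparison depends on how much of the reactive site is still free when the probe arrives. On your assumption, two hours with 200 μM micheliolide will have modified most of it, and an irreversible adduct cannot be displaced during the overnight incubation. The free drug also remains at a tenfold excess over the probe, so it will compete for any sites left. In the vehicle sample, those sites remain available to biotin-micheliolide.

One thing to consider is that PAI-1 could stick to the beads, biotin or linker independently of the drug. That would add signal to both eluates, and it would have to rival the covalent signal to hide the competition. Methanol precipitation, redissolving in SDS and three RIPA washes should remove most noncovalent binding while preserving the adduct and its capture by streptavidin. I would expect at most a faint background band. Such sticking also would not readily explain a band that disappears with untagged drug, and a no-probe sample would show how much comes from the beads.

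Free probe could also occupy the streptavidin, since 20 μM in a typical reaction volume could exceed the capacity of 30 μL of beads. However, the methanol step leaves most unreacted probe in the discarded supernatant, and any carryover should be similar in both samples. It is unlikely to erase or reverse the difference.

You should therefore see a clear PAI-1 band in the vehicle-pretreated eluate and a much weaker or absent band in the micheliolide-pretreated eluate, with similar PAI-1 in the inputs. Taking those inputs after redissolving the pellets will confirm equal recovery. That pattern is what you would expect if the drug and probe compete for the same site on PAI-1.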